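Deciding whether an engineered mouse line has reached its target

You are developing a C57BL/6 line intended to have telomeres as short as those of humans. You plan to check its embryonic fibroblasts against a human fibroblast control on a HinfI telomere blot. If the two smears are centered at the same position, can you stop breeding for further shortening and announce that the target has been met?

The blot alone cannot settle this. In this background, mean fragment size can exceed the sequenced median repeat length by approximately 10 kb. Mouse cells can resemble human cells on a gel yet hold much shorter repeats, so you might have overshot, though how widely this applies beyond one pair of fibroblast lines is unknown.

Keep using blots to monitor large decreases within your line. Before announcing success, run NanoTelSeq long-read sequencing on 10–20 µg of high-molecular-weight DNA from each culture, and decide from the median repeat lengths.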